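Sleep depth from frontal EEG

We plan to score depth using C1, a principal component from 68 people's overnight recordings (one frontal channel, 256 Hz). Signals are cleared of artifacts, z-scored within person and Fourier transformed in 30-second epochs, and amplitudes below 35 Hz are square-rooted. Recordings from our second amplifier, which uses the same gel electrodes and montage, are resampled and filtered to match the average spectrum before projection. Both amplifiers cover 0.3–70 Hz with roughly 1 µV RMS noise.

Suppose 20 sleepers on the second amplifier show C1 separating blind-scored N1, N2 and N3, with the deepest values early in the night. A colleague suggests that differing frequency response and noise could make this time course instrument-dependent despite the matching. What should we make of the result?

The colleague's concern requires an instrumental effect that changes through the night and tracks sleep stage. A fixed difference in frequency response cannot supply that timing. It reweights frequencies identically in every epoch, as do resampling and the matching filter, while z-scoring applies one scale factor per person. Imperfect matching could shift or stretch C1, but reversing the stage order would require gross distortion, which is implausible with a shared passband covering slow waves and spindles.

Noise matters slightly more than it appears to, because square-rooting gives weak, high-frequency bins extra weight. However, 1 µV RMS is similar on both amplifiers and tiny beside slow waves of 75 µV or more. It might compress the fast end of the score without creating the stage separation.

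The electrode gel and skin contact do change overnight, and sweat can add slow potentials. Yet the electrodes are common to both systems, and the 0.3 Hz cutoff and artifact removal suppress most drift. Residual drift would hardly follow recurring N1, N2 and N3 episodes across 20 people.

The result therefore supports C1 as a depth measure that transfers to the second amplifier, with the early extreme reflecting the normal concentration of slow-wave sleep. Exact numerical interchangeability would need simultaneous recordings, but the time course can be accepted as physiological.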